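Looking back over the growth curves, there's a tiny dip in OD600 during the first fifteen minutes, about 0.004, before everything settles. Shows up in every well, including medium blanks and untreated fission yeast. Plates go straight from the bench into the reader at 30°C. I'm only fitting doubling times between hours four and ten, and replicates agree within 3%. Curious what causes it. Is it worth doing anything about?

It's almost certainly the plate warming up, and it isn't worth correcting. A dip that also appears in medium blanks is physical, and yours is over hours before your fitting window starts.

Going from room temperature to 30°C slightly changes the meniscus and the optics of the liquid, while faint condensation or tiny bubbles can clear and the reader itself may still be settling. Any of those could move the reading by 0.004.

Keep fitting hours four to ten, since agreement within 3% is good. Just check that your blank doesn't come from the first reading alone, because a small offset can bias a log fit at low OD. Subtracting the mean of the medium blanks at each time point takes care of that. If you ever need the earliest readings, prewarm the medium, plate and reader.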